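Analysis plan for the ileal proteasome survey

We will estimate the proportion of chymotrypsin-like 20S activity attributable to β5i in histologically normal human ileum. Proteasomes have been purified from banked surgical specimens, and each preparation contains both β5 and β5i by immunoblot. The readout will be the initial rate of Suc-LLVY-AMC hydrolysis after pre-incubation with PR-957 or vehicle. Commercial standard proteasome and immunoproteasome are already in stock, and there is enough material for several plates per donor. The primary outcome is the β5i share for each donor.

The working dose will be calibrated on the single intermediate proteasome, β1–β2–β5i. Intermediates make up roughly a third to a half of proteasomes in healthy small bowel, and this one requires more PR-957 than the other β5i subtypes. The minimal dose for our commercial immunoproteasome could leave it partly active, lowering the primary outcome and inflating the apparent contribution of β5. Because support for this shift is limited to engineered cells, we will verify it before analyzing donors.

We will first add single and double intermediate references to the two in stock. The single intermediate will come from standard-proteasome cells strongly overexpressing β5i and will be accepted only if mass spectrometry confirms complete replacement of β5.

All references and specimens will then be titrated from about 10 nM to 10 µM at one enzyme concentration, with pre-incubation for 30 minutes at 37°C. Inhibition is defined as I = 1 − treated rate/vehicle rate.

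We will fix the dose at which the single intermediate is completely inhibited and standard proteasome is spared. A concentration of 1 µM is a candidate, but the reference curves will decide. If no dose meets both criteria, we will maximize the difference in inhibition between those two references.

For each donor, assuming additive activities, we will calculate f = (I_donor − I_standard)/(I_reference − I_standard). We will report an interval running from the value obtained with immunoproteasome to that obtained with the single intermediate. It describes activity rather than particle abundance, and replicate error will be reported separately.

Should the single intermediate be unobtainable, we will use the highest dose sparing standard proteasome and present lower bounds only. We will flag specimens whose activity continues to fall between full immunoproteasome blockade and the onset of standard proteasome inhibition.

Finally, we will compare resistant activity in β5i-depleted and mock-depleted aliquots. Pending that check, the residue will be described as potentially including both standard and incompletely inhibited single intermediate proteasomes.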